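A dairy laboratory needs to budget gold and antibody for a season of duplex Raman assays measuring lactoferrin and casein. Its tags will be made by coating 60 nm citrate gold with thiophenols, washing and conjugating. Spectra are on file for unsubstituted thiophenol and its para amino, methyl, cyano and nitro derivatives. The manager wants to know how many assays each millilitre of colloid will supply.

Citrate gold remains dispersed only while its particles carry enough charge to repel each other. The budget follows from this.

1. Assays per millilitre equal Nf/n, where N is the starting particle count, f is the usable fraction and n is the number needed per assay.
2. Thiol binding removes citrate, so f depends on the charge left afterwards. Neither band spacing nor hydrophilicity predicts it.
3. Substituents alter thiol acidity approximately as pKa = pKa(H) − ρσp, where σp is the Hammett constant and ρ is positive. Higher σp may therefore favour binding as charged thiolate. This mechanism is unproven, although limited evidence supports the charge trend.
4. Expect little aggregation at strongly positive σp, but f approaching zero for amino (−0.66). Methyl (−0.17) lies near the uncertain boundary.
5. It follows that σp should be applied first and spectra second, giving nitro (0.78) and cyano (0.66), which are readily distinguished.

Before ordering, estimate f as absorbance near 539 nm after coating and washing divided by starting absorbance, at equal volumes. An uncoated control reveals ordinary handling loss. Allow separately for losses during conjugation.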